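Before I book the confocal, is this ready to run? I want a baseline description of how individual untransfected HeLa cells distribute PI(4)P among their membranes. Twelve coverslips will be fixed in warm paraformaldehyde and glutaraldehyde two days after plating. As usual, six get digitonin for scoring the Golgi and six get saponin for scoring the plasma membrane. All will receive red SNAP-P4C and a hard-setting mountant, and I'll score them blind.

People often worry that an expressed biosensor will occupy the lipid and block staining, but your cells are untransfected. The part I'd question is "as usual", since that routine was built for a different stain. Once a lab has long accommodated a reagent's weakness, the accommodation starts to feel like a requirement of the specimen, and nobody asks whether a new reagent needs it.

Dividing by detergent accommodates anti-PI(4)P antibodies, which show the Golgi after digitonin and the plasma membrane after saponin. In your experiment it would leave every cell only partly described. You would also ignore real Golgi signal on the saponin coverslips, and might dismiss labelled endosomes as background specks.

With the following procedure, recombinant SNAP-P4C reveals all three pools in each cell. We don't know why it differs from antibodies, so use every step on all twelve coverslips.

Add 4% paraformaldehyde with 0.2% glutaraldehyde, warmed to 37°C, for 20 minutes at room temperature. Rinse and quench for 20 minutes in 50 mM ammonium chloride. On ice, wash with cold PIPES buffer and incubate for 45–60 minutes with 500 nM probe, 5% BSA and 0.5% saponin. Wash cold three times, then post-fix in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature. Quench, rinse and mount. Plan markers for plasma membrane, Golgi and endosomes, and score all three in every cell.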